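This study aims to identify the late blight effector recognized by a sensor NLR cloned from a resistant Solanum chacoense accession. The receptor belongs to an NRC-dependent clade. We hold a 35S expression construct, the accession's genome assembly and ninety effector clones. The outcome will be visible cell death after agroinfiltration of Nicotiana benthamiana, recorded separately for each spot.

Death will indicate recognition only if the sensor is quiet without effector. Transferred sensors can activate resident NRC helpers, and reducing promoter strength may not prevent this. Because the frequency of this mismatch is unknown, a pilot will determine the host.

We will first express the sensor alone in wild-type and nrc2/3/4 plants. If it is quiet and functional in wild type, we will screen there. Death confined to wild type will require helper replacement.

In that event, we will express each S. chacoense NRC from 35S in the knockout, with and without the sensor. A helper qualifies if it causes no death in either condition and supports death with a known compatible sensor and effector.

Every screening spot will then contain sensor, qualified helper and one effector in knockout leaves, starting at an OD600 of 0.2, with scoring on day three. A hit counts only if sensor plus helper stays healthy, the known pair plus helper kills, and the effector causes no death with an unrelated sensor and the same helper. Resistance claims will await infection of stable transformants.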